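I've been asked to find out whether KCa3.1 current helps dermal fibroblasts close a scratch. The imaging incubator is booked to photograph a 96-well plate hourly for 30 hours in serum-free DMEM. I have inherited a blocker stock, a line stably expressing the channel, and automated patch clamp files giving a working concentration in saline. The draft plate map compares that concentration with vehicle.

If the scratches close equally fast, what could I say? Very little, because those files describe the drug in saline. A blocker can lose much of its effect in culture medium within minutes, even without serum, so the fibroblasts might migrate with most of their current intact. Above all, I need to know how well the liquid in the wells blocks the channel.

First, I'll make a series from the saline dose to several tens of times higher. I need each concentration in fresh saline, in our DMEM after 15 minutes at 37°C, and in DMEM that has spent 30 hours on fibroblasts.

Next, I'll apply these to the expressing line on the patch instrument, with drug-free medium as a control. Percentage block is 100 × (1 − current with drug / current without drug). A drop at 15 minutes would suggest a rapid effect of the medium. A further drop by 30 hours would suggest degradation or depletion.

Then I'll redraw the plate as a dose series reaching a concentration that still blocks strongly at 30 hours, and see whether closure follows the block measured in DMEM. Evidence for this kind of loss is narrow, so I can't borrow a multiplier. If the original dose holds up, it can stay.

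Higher doses may hit other channels. I'll include a line that lacks KCa3.1 but expresses its relatives, whose migration should be unchanged even at the top dose. I'll also try a second blocker, count cells so that reduced growth doesn't pass for reduced movement, and check an unrelated function for general suppression.

Unchanged closure will count against a role for KCa3.1 only if I have verified strong block under these conditions. Otherwise, I'll write "inconclusive," however closely the wells agree.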